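At about 50 kilodaltons on a gel, you expect to find your antibody Fab fragment, one heavy chain joined to one light. With certain antibodies, you also find two heavy chains joined together, which ignore the antigen. The lane looks clean, and you overstate its purity. Whatever shares a size with the intended product tends to be mistaken for it.

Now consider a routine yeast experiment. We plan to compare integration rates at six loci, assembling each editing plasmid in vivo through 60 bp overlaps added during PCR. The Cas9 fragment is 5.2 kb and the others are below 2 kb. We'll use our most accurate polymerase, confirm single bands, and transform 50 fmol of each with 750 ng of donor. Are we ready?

Notice that a clean lane is once more the sole credential. Take an overlap off that Cas9 fragment and you remove about 1% of its length. Like the heavy-chain dimer, it sits where it should and cannot do its job. Cells can still circularize marker and origin, then grow unedited, making our loci seem harder to edit than they are. For the antibody we'd measure intact mass. Here it's easier to ask directly whether the ends exist.

We need that step first, because accurate copying doesn't guarantee complete ends. The evidence is indirect, but missing overlaps can probably restrict assembly more than point mutations do. Design 20-nucleotide primers against the outermost bases, with no tails that could rebuild them. Re-amplify each purified, diluted fragment, with a template-free control and a verified plasmid. If the plasmid gives product and a fragment gives none, go back to the original template with another polymerase, such as PrimeSTAR GXL. Accept its higher error rate, and transform once the new fragment passes.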